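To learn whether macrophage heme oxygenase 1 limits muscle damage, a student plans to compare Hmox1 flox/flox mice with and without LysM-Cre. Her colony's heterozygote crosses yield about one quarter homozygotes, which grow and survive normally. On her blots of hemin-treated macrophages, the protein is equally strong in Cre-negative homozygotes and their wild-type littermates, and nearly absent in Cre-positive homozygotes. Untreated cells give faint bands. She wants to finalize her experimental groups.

**1. What is the usual design, and where can it go wrong?**

The usual design compares floxed littermates with and without Cre, and its weakness is the assumption that the unrecombined allele works. When an insertion disrupts splicing or transcription, the controls are deficient too, and the effect of deletion shrinks or disappears. The Atf4 allele MGI:4360510 is reported, on evidence from only one colony, to be null without Cre because its cassette disrupts the first splice donor. An untested stock therefore deserves junction sequencing and a comparison with true wild types under inducing conditions.

**2. Does that concern apply to these mice?**

It does not. Her Cre-negative homozygotes make as much induced protein as wild-type littermates, in the very cells she intends to study. Retained expression is the induced homozygote signal divided by the induced wild-type signal, each corrected for background and loading. Equal signals put that ratio near one, whereas a hypomorph would fall clearly below the wild-type range and a null would approach zero. The rise over untreated cells shows that hemin worked. Normal growth, survival and genotype proportions agree with a functional allele, and the loss of protein with Cre shows that deletion succeeds. Her stock needs no further allele workup.

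**3. How should she proceed?**

She should use the ordinary littermate design. First, she crosses flox/flox mice carrying one copy of Cre to flox/flox mice without it, expecting about half the pups to inherit Cre. Next, she genotypes the pups and forms groups matched for age and sex. She then applies the same injury to both groups, confirms protein loss in macrophages from the Cre-positive group, and scores damage blind to genotype. Finally, she estimates the difference between groups with its confidence interval and interprets it as the effect of deletion in the myeloid cells that this driver targets.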